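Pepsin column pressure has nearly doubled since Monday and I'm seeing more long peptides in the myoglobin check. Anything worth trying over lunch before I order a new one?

Yes, try cleaning it. Higher pressure with poorer digestion most likely means deposited protein is fouling the inlet frit and bed.

1. Replace the column with a union and check the pressure at your usual flow. If it stays high, isolate and replace the blocked filter, tubing or trap, since the trap is in series during digestion.
2. If the column is responsible, route it to waste and make three or four injections of 1.5 to 2 M guanidine hydrochloride with about 4% acetonitrile at pH 2.5. Flush with 0.1% formic acid for 15 minutes.
3. If the pressure remains high, backflush at half your normal flow, provided the manufacturer allows it. Avoid neutral pH and strong organic washes, which can permanently inactivate pepsin.
4. Confirm that the quenched sample is near pH 2.5 and the digestion compartment is at its usual temperature, since a colder column also raises pressure and digests less well.
5. Run a blank, then fresh myoglobin, and compare with your last good run.

If pressure and peptide lengths recover, carry on, and spin samples before loading. If either stays poor, order the replacement. Meanwhile, halving the flow and doubling the loading time may get you through, but it increases back exchange, so don't switch partway through a comparison.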